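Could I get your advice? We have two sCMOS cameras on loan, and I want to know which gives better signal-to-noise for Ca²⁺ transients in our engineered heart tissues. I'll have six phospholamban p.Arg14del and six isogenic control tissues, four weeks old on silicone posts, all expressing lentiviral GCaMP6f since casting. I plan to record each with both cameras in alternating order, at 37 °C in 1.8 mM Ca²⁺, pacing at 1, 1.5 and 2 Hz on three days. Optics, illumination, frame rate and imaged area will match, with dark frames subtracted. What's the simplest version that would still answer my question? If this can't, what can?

How far you can cut this depends on what could make one camera look better when it isn't. Your tissues move on their posts, and GCaMP6f has no reference wavelength, so some of each apparent transient will be motion. That would matter for comparing calcium handling between genotypes, but both cameras see the same contraction. With noise measured in the quiet, detrended part of diastole, motion is unlikely to reverse their ranking, so you don't need a contraction blocker.

Larger pixels could flatter one camera because each collects more light, and different gains make raw counts incomparable. Your matched imaged area handles this when you average over the same physical patch of tissue and divide transient amplitude by baseline standard deviation. Bleaching or rundown could favour whichever camera goes first, but alternating the order already covers that.

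Genotype, pacing rate and recording day will change brightness and transient size. They matter to the sensor mainly through the number of photons arriving, with read noise counting more in dim samples and quantum efficiency in bright ones. You can cover that by choosing tissues across your brightness range. Faster pacing mostly shortens the baseline available for estimating noise, while extra days add biological variation to a comparison of two stable instruments. Uneven lentiviral expression also cancels, since every tissue serves as its own reference.

I would use three tissues in one session: your dimmest, a typical one and a bright one, with both genotypes represented. Pace at 1 Hz, or the lowest of your rates that captures, and record about twenty beats per run. Take each tissue through the first camera, the second twice, and the first again, reversing the starting camera for the next tissue. Those twelve short recordings are very likely to reveal any difference worth paying for. Choose the camera that leads by more than the scatter between repeats, particularly on the dim tissue, and if neither does, let price and convenience decide.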